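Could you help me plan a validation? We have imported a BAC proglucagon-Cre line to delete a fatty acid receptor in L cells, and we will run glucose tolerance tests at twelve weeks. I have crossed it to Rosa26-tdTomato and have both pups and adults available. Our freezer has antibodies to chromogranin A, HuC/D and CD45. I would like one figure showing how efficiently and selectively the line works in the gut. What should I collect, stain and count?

Plan the figure around two compartments. Besides L cells, this driver recombines in hormone-negative mesenchymal cells of the villus core. Your endocrine, neuronal and leukocyte antibodies would leave those cells unidentified.

1. Use twelve-week-old reporter mice. The mesenchymal label emerges over the first few weeks of life, so newborns look deceptively clean. Include proximal duodenum among your regions.

2. Stain for GLP-1, vimentin and α-smooth muscle actin (αSMA). You need both mesenchymal markers, since some labelled cells show one and some the other. S100A4 is not a substitute.

3. Score the lamina propria as carefully as the epithelium, with its own tally. Look for red spindles and lacteal-like strands, and cover many villi because they cluster.

4. Assign cells by position, shape and hormone staining together, resolving overlaps with confocal stacks. Roughly one in eight proglucagon-expressing cells in the upper small intestine also has vimentin, so that marker cannot decide alone.

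5. For each mouse and region, count cells positive for both tdTomato and GLP-1. Divide by all GLP-1 cells for coverage, and by all tdTomato cells, stroma included, for specificity. Also give the fraction of villi with labelled cores. The stromal share is poorly quantified, so you need your own figure.

6. If the cores are labelled, separate epithelial and stromal fractions. Test each for receptor expression and, in floxed animals, for recombination. Whole-gut PCR cannot tell you where deletion occurred.

7. Repeat the tracing in the knockouts, because deletion may expand the stromal population.

8. If both compartments express the receptor, confirm any phenotype with an epithelium-restricted driver before crediting L cells.

These stromal cells can apparently drive a knockout phenotype, although the evidence is limited to tumour suppressor loss. The last three steps will help establish whether they matter for your receptor.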